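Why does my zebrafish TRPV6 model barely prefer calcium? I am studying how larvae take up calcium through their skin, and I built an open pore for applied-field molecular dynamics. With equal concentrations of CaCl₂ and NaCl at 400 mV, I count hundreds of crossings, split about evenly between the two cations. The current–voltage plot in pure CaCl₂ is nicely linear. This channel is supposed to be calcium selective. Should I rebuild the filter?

Best answer: Leave the filter alone until you have run the mixture at about 100 mV or less. In pores of this kind, bound Ca²⁺ keeps Na⁺ out, and strong driving can erase that advantage. Every extra 100 mV supplies about 10 kJ/mol per elementary charge, plausibly enough to loosen the block or help Na⁺ slip past, although the mechanism is unsettled. The ratio can come out more than ten times too low. Your linear plot cannot rule this out, because pure CaCl₂ involves no competition.

Choose the input field as E = V/(fLz), with Lz the box height and f your charge-scaling factor, or 1 if unscaled. Make up for the slower crossings with longer runs and replicates. At each voltage, compare Na⁺ conductance and filter occupancy with and without Ca²⁺ to see whether the block holds.

Report the two ratios separately, with raw counts and intervals. Evidence on the threshold is thin and may not transfer to your channel, so add a lower voltage if you can. If the preference stays weak there, examine the structure and force field.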